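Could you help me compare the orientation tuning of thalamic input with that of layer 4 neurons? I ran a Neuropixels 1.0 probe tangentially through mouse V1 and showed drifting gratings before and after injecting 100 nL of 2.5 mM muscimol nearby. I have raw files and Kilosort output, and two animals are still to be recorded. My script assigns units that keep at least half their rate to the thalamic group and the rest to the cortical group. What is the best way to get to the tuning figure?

Change the grouping first. Cortical muscimol can remove about 80% of a thalamocortical axon's firing, so your script could put most real axons in the cortical group and distort both tuning distributions. What marks an axon is that it still fires while its neighbors are almost silent.

1. Return to the uncurated clusters. Axonal spikes are about half the size of somatic ones, so do not discard anything just for being small, multipeaked, widespread or automatically labeled multiunit.

2. Average up to 50,000 raw spike-band snippets per unit on all channels, correcting channel sampling offsets. Plot several milliseconds, clipped near 5 µV. Look for a brief spike followed by a second peak lasting over 1 ms across more than 10 channels. A narrow spike alone is insufficient.

3. Keep only stretches of probe where cortical firing nearly stopped, and drop units whose waveforms changed.

4. Tabulate each unit's remaining rate and its retained fraction, the rate after muscimol divided by the rate before. Expect roughly 0.2 for axons and 0.02 for local cells. Units vary widely and no cutoff is validated, so compare neighbors within a session.

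5. Call units with both the second peak and residual firing putative axons. Leave conflicting cases out of both groups, because partly silenced local cells also keep firing.

6. In your remaining animals, follow muscimol with 100 nL of 100 µM tetrodotoxin in the dorsal lateral geniculate nucleus. Axons are confirmed when their remaining spikes vanish. Results differ among labs, so use these sessions to check the criteria in your hands.

Then compute orientation selectivity from the trials before muscimol, since the drug affects both populations. Show confirmed and putative axons separately. As supporting checks, the axons should concentrate around layer 4 and respond more consistently across grating repeats.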